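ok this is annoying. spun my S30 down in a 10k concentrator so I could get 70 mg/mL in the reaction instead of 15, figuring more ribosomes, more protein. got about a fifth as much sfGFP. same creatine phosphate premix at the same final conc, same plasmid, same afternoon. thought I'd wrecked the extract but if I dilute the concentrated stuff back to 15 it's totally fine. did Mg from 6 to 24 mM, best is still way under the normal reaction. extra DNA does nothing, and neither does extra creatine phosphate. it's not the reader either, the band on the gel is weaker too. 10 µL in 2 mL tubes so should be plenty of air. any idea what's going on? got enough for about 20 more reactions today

My best bet is too little NTP for that much extract. The NTP optimum tends to rise with extract concentration, and two to three times the usual amount can recover much of the loss, even though that inhibits a normal reaction. The reason is unsettled, but you also concentrated the enzymes that consume nucleotides, and ATP may help keep proteins soluble. Your dilution shows the extract is healthy.

The other candidates are amino acid depletion, phosphate and acid buildup, crowding, which can slow translation itself, and excess salt, but only if you added a larger volume of extract than usual. The concentrator leaves buffer salts about where they were.

I'd spend 16 reactions like this, starting from your best Mg at each concentration:

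1. Run 1×, 2× and 3× NTPs at 70 mg/mL in duplicate and at 15 singly (nine reactions). Take 1× as 1 mM each ATP and GTP plus 0.67 mM each CTP and UTP, and add about 3.3 mM Mg per extra 1×. Read every five to ten minutes. A fast start and early plateau at 70 means depletion or waste. A slow rate at every NTP level suggests crowding or salt. Spot the finished reactions on narrow-range pH paper, and compare gel bands too, since concentrated extract autofluoresces.
2. At 70 with 2× NTPs, separately try doubled amino acids, an extra 50 mM HEPES at your usual pH, and extra creatine kinase if you normally add it (three reactions). Keep whatever helps.
3. Run 15 mg/mL with enough S30 buffer or concentrator flow-through to match the extract volume at 70 (one reaction). If that suffers, cut the premix salts accordingly.
4. If those fall short, pool three reactions' worth at 70 in a 10 kDa mini dialysis cup against about 30 volumes of stirred premix at reaction strength, including the salts the extract normally contributes. This replaces substrates and removes waste together. It also lowers the NTP requirement, so start at 1×.

Use the last four to repeat the winner and retune Mg, or try up to 6× NTPs if yield is still rising. If even dialysis fails, crowding or a macromolecular inhibitor such as RNase becomes more likely, and I'd stop pushing 70. Expect extra NTPs to bring you back toward your normal yield, with little gain beyond it. If you just want more protein, compare 15, 25 and 40 mg/mL next time and run the best, probably 15 to 25, with dialysis.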